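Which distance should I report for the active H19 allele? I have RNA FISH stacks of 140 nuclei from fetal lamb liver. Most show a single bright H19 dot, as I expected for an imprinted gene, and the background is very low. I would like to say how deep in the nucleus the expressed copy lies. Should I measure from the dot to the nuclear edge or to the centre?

Either measurement would describe only the RNA until you show that the dot is at the gene. RNA can collect in one tidy focus far from its source. With H19, this can affect most single spots, however clean the images look. The evidence is limited to this transcript in one tissue, so check your liver cells by sequential RNA–DNA FISH.

1. Hybridize a biotinylated probe to the RNA in undenatured, 3D-preserved cells. Develop it with tyramide so the signal survives denaturation. Include an RNase control and, ideally, a transcript known to remain at its gene.
2. Permeabilize again briefly, denature, and hybridize a DNA probe for the H19 locus in a second colour.
3. Collect confocal stacks and keep nuclei in which both alleles are visible.
4. Calculate d = √(Δx² + Δy² + Δz²), in micrometres, from each RNA dot's centre to the nearest allele's centre.
5. Choose a cutoff that suits your resolution. Three z-steps of 0.28 µm suggest about 1 µm. Your control transcript should fall within it.
6. Report the distribution of d and the fraction of dots at a locus. Treat nuclei with several dots separately. Dots at both loci suggest biallelic expression, while distant extras or beaded trails suggest released RNA.

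That fraction decides what happens next. If dots consistently adjoin a locus, let the RNA identify the active copy and take your edge or centre distance from its DNA signal.

If many are distant, drop H19 RNA as a tag. The nearest allele need not be the source, and there is no known inward or outward bias to correct for. Try nascent RNA from the tightly linked IGF2 gene, validated in the same way. Provided imprinting is independently established in your tissue, it marks the paternal region, leaving the untagged locus as the presumably maternal, H19-expressing copy.

If DNA FISH is unavailable, report the RNA focus position and state that allele position is undetermined.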